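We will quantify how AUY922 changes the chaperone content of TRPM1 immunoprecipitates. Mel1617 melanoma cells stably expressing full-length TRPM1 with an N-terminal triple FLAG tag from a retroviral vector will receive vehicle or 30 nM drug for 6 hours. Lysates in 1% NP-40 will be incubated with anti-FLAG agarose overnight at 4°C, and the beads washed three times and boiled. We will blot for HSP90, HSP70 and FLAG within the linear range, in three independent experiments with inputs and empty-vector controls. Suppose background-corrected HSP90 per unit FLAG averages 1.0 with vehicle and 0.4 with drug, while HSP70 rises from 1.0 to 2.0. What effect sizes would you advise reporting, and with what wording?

The tag and vector come first. Triple FLAG adds a charged extension, and extra synthesis of a large membrane protein can increase the immature fraction that binds chaperones. Empty-vector controls cannot reveal this. However, both arms contain the same construct, so it cannot create the difference without a drug effect. It could alter how closely the magnitude matches endogenous TRPM1, but the stated measurement concerns these immunoprecipitates, and naming the construct covers that limit.

The detergent, overnight incubation and washes also do more than isolate protein. NP-40 strips lipid from transmembrane segments, while ATP depletion and dilution allow chaperones to leave or rebind. Both arms share this treatment, although drug-induced HSP70 could increase binding either before or after lysis. The inputs will show how much its abundance rose, and the empty-vector correction covers adsorption to antibody and agarose. These effects argue for describing recovery, without inferring affinity or occupancy in living cells.

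Boiling can aggregate a multipass protein and reduce the FLAG signal entering the gel. An equal fractional loss cancels on normalisation to vehicle. An unequal loss would move both chaperone ratios in the same direction, so it could not produce the opposing changes seen here. Their fivefold relative shift is independent of FLAG, and a large treatment-specific error is unlikely unless signal is visibly trapped in the wells.

The effects can therefore be reported as measured: 0.4-fold for HSP90 and 2.0-fold for HSP70, each with the three paired values and a confidence interval calculated on log ratios. Suitable wording is: “In Mel1617 cells stably expressing 3×FLAG-TRPM1, AUY922 (30 nM, 6 hours) reduced co-immunoprecipitated HSP90 by 60% and increased co-immunoprecipitated HSP70 twofold relative to vehicle, after background correction and normalisation to recovered FLAG-TRPM1.” Input changes should appear alongside, and the pattern can be described as consistent with the expected response of an HSP90 client to inhibition.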